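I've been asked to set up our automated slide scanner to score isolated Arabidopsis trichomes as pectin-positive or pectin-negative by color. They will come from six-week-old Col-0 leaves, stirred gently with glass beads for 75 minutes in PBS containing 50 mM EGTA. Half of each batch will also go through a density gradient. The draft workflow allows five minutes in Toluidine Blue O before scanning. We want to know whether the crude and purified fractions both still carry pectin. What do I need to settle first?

How fast a trichome colors in Toluidine Blue O depends on how it left the leaf. Most briefly vortexed ones are pinkish purple within five minutes, when most stirred ones are still clear or faint. By about an hour, both kinds are colored. Mine will all be stirred, and the lag occurs with or without a gradient, so the scanner would call trichomes in both fractions negative even though they contain pectin.

I therefore need about an hour in the dye. I also want a separate aliquot of each fraction in Ruthenium Red, which gives an even red after either kind of release. That will confirm that pectin is there, though a partial loss could slip past it.

These timings were judged by eye, so I can't take a color threshold from them. To see the effect on our scanner, I'll split a stirred batch, vortex half with beads for 3 × 30 seconds, and scan aliquots of each half stained for 5 and 60 minutes.

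I'm changing the workflow to 60 minutes, and no fraction gets reported as negative without its Ruthenium Red slide.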